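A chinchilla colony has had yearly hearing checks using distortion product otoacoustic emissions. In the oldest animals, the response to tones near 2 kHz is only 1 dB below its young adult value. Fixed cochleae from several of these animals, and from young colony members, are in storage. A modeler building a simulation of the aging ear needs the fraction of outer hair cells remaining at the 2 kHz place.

Converting the 1 dB drop to a pressure ratio and entering 89% survival could greatly overstate the population. To see why, consider what reaches the microphone.

Schematically, the emission is P = N × a + B, where N is the local cell number, a is the effective contribution per cell, and B comes from elsewhere, including more basal cells. The contributions have phases, and a can itself depend on N. The pressure ratio tracks survival if a stays constant and B is negligible, but the recording establishes neither condition. One value of P therefore fits many values of N.

The error can be large. Old, well-hearing mice can emit almost normally with only a quarter to a half or so of the local cells left, particularly toward the apex. The mechanism is uncertain, and those fractions cannot be assumed for chinchillas.

It follows that N needs its own measurement. Stain the stored cochleae with phalloidin and a hair cell marker, map them from apex to base, and count outer hair cells per 100 micrometers, including fields at and around the 2 kHz place. Since initial density varies with position, use matched places: percent survival = 100 × old density / mean young density.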